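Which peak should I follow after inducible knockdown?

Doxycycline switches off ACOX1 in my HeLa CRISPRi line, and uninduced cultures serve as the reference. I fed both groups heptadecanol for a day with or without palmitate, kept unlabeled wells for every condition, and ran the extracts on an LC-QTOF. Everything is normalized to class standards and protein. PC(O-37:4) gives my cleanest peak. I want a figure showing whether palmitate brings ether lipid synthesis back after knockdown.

Most people would plot that clean phosphatidylcholine peak, and could wrongly conclude that nothing recovered. When peroxisomal beta-oxidation is absent, palmitate brings ether phosphatidylethanolamine almost back to normal while ether PC stays put. It also cuts ether PC labeling substantially in normal cells, so summing misleads too.

Plot PE(O-39:7) as labeled minus matched unlabeled abundance. Ask whether palmitate raises it within the induced group, then compare with uninduced cultures, both supplemented and unsupplemented. Put background-corrected PC(O-37:4) in a supporting panel. The evidence is narrow, so verify both responses in your knockdown.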